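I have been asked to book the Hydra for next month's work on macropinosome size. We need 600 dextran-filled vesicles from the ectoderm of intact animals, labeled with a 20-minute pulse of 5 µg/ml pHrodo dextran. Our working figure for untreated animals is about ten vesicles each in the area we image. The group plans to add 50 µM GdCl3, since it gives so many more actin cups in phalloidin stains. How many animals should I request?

I am collecting vesicles, so I need a yield measured on vesicles. Phalloidin shows cups, which can pile up by lingering or aborting without delivering anything. At this dose and pulse length, gadolinium gives no detectable increase in filled macropinosomes in intact Hydra. If I assumed a fourfold gain and cut the order to match, I would end up with about a quarter of my target.

So I divide the target by the control yield for the same imaged area: 600 / 10 = 60 animals. I will request 60 for gadolinium, and another 60 if we want a matching untreated set.

The uptake evidence is thin and leaves room for a modest change, but only a dextran pilot would justify ordering fewer. That means at least three independent preparations of about ten animals per condition, pulsed in parallel and analyzed with animals nested within preparations. I would wash, relax in 2% urethane and image immediately, since urethane is cytotoxic. Either way, I will count vesicles in the first treated batch before booking the remaining sessions.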